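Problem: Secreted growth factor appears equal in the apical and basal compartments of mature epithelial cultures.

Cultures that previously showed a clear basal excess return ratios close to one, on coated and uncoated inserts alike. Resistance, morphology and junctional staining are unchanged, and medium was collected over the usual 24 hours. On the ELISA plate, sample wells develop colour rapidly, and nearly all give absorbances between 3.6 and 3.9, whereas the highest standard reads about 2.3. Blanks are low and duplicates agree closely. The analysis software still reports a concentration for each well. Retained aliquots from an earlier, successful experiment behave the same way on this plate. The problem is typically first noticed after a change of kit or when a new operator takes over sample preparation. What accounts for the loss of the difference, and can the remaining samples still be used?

The assay is saturated, most likely because a dilution step was omitted or the new kit has a lower working range. Both compartments exceed the top standard and read near the ceiling, so the difference disappears and the reported concentrations are invalid extrapolations. The retained aliquots confirm that the fault lies in the assay.

The remaining samples are usable if stored frozen with few thaws. Test one apical and basal pair at 1:5, 1:20 and 1:100 in kit diluent, then rerun the rest at dilutions that fall mid-curve. Two in-range dilutions should agree within about 20% after correction. Multiply by the dilution factor, and by compartment volume when comparing secreted amounts.

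Write the dilutions into the protocol and set the software to flag out-of-range wells.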